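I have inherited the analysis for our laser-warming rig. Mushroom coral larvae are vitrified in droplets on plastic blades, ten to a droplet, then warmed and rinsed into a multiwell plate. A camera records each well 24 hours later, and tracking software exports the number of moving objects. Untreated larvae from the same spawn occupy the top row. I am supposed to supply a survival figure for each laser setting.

My first thought is tracks divided by ten, but that assumes one track per original larva. Vitrified larvae can apparently break into pieces that swim normally, and the software would count every piece. Knowing the load exactly does not protect me. Neither does finding fewer than ten tracks, since some larvae could die while others split.

I will first keep only tracks that progress forward and have outlines like the controls. That removes spinners and ragged scraps, but well-formed pieces will pass, so I also need volumes.

I will calibrate the camera with a micrometer, reimaging under a flat meniscus if the wells distort sizes. For about 100 random swimmers per setting, and for the top row, I will fit ellipses and calculate (4/3)πb²c, with b the longer radius and c the shorter.

Each setting gets its count percentage and its median volume divided by the control median. If its distribution sits well below the controls, the percentage only caps whole-larva survival. The sparse evidence I know of comes from meshes, so I will request cryoprotectant-only wells to check for simple shrinkage.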